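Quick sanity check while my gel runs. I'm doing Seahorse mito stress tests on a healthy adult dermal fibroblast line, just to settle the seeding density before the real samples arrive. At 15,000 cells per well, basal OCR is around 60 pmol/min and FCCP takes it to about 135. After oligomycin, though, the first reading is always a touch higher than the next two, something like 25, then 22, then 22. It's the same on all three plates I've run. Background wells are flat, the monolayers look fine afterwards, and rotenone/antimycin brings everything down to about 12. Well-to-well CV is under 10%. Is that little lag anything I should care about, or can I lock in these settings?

You can lock in those settings. Oligomycin takes a few minutes to enter the cells and fully inhibit ATP synthase, so a slightly higher first reading is normal, and 22 followed by 22 shows that you've reached the plateau.

The other numbers look healthy too. After subtracting the non-mitochondrial 12, basal respiration is 48 pmol/min, leak is 10 and maximal respiration is 123. That gives about 79% coupling efficiency and a maximum around 2.6 times basal, with room to detect a defect at 15,000 cells per well.

Keep all three oligomycin cycles and use the minimum reading, as the standard Mito Stress Test report does, so the lag won't enter your calculations. When the real samples arrive, normalise to a cell count after the run, because fibroblast lines can differ quite a bit in attachment and growth.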